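Many measurements cannot tell being near something from being part of it. Take simulated calcium ions at a membrane. Water mingles with the lipid headgroups, so a bound ion and a fully hydrated one can sit equally deep. A depth profile counts both, and you must count direct contacts to measure binding.

Or take the selection of antibody-like proteins on cultured cells. The cells lay down matrix around themselves, and proteins stuck to it are harvested as apparent cell binders. Testing bare matrix exposes them. In both fields, you need a second measurement that separates members from bystanders.

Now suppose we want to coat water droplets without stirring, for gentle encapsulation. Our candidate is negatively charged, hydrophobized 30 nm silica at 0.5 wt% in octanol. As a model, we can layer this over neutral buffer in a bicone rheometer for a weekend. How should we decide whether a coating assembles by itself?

The bicone is our depth profile, reporting on everything at that level. Adsorbed particles are the bound ions or true cell binders, and particles that have merely sunk there are the bystanders. Trust the modulus alone, and we may approve a coating that was never attached.

Now for what analogy cannot tell you. This silica can be repelled by the interface and still accumulate above it, giving an ever-growing modulus, probably because water dissolving into octanol weakens repulsion between particles. Presaturate, and you may just give aggregation a head start.

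So examine settling by itself. Keep dispersions all weekend in dry, partly wet and saturated oil, and dry oil over buffer, matching cell material and depth. Follow haze and supernatant concentration. If water promotes settling, begin dry and use only the period before appreciable deposition. Then test attachment by pendant drop against a particle-free blank. Unchanged tension, haze and no plateau together mean probable sediment, with no evidence of spontaneous coating.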